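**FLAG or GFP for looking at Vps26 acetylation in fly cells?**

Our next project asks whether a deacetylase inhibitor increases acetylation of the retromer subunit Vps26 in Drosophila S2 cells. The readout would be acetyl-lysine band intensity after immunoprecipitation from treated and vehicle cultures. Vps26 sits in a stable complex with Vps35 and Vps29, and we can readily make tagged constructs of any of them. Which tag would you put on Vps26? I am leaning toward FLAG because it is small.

**Accepted answer:** I would put the tag on Vps35 and let it bring down the cells' own Vps26.

A small tag is no guarantee of an undisturbed measurement. The budding yeast septin Shs1 loses much of its acetyl-lysine blot signal with a C-terminal triple-HA tag, as well as with GFP, compared with untagged protein collected through a partner. This hasn't been established for Vps26 or FLAG, but you have a stable partner that is just as easy to clone. There is little reason to risk a faint band that you might write off as background.

Express Vps35-GFP, treat with inhibitor or vehicle, and capture the complex on anti-GFP beads. Choose a gel that gives a clean Vps26 band, and check its identity with a pulldown from cells in which Vps26 is knocked out or thoroughly depleted. Blot part of each sample and silver-stain another part. Divide the acetyl-lysine signal by the amount of Vps26, since treatment could also change how much comes down.

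If that ratio rises consistently with the inhibitor, conclude that treatment increases acetylation of Vps35-bound Vps26. If it stays level, report no detectable increase in that pool.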